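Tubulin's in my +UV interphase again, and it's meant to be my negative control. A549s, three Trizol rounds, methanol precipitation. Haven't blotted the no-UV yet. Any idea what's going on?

My best bet is free protein being carried along with the interphase. Tubulin is so abundant that even slight carryover gives a band, especially if the extraction is overloaded. Crosslinked complexes bring extra free protein with them, so even uncrosslinked tubulin can look UV dependent. Blot the no-UV sample before changing anything, running equal cell equivalents beside the +UV and a dilution series of input. Probe for a real RNA binder too, such as HuR or nucleolin.

If tubulin is similar with and without UV, it's ordinary carryover or incomplete solubilization. Use no more than about five million cells per mL of Trizol, pipette until the lysate is no longer stringy, and give it five minutes at room temperature before adding 200 µL of chloroform per mL. Disperse the interphase completely in fresh Trizol each round, because an intact clump protects whatever is trapped inside. A gel-loading tip helps you get the last of the organic phase out from underneath. Add a fourth round if needed, though some free protein will persist.

If tubulin is clearly UV dependent, carryover is still likeliest, but you may also be overdosing and making aggregates. Try 100, 200 and 400 mJ/cm² at 254 nm, on ice with the PBS drained and the lid off, and take the lowest dose that recovers your positive control well.

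To test for real crosslinking, split a washed interphase, digest half with RNase A/T1, mock treat the other half, and blot both directly. Attached RNA slows a protein in the gel, so RNase should strengthen HuR at its normal size. Equal tubulin bands mean mostly free protein. Release into the organic phase after RNase is less telling, since free protein goes there too.

Methanol also precipitates free protein. For a cleaner prep, resuspend the interphase in Trizol, emulsify 200 µL with 14 µL of chloroform, and layer on four volumes of 3.75 M LiCl in 50% isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet and rinse with 95% methanol.

A faint band may not need fixing at all. If HuR responds to RNase and tubulin doesn't, your controls are working. Hold any candidate binder to the same test.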